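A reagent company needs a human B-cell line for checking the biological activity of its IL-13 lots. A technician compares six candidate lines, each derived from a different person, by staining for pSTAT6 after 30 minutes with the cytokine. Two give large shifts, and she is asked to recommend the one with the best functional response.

**Do those shifts settle the choice?**

No. Human cells can express differing amounts of a truncated IL-13Rα1 that supports phosphorylation while restraining subsequent gene induction.

**What should decide it?**

She should culture all six with and without 20 ng/mL IL-13 for a day, then compare live-cell CD23, treated minus untreated. Percent positive works unless nearly all cells stain, when median fluorescence is better.

**Is the early stain still useful?**

Yes, it confirms that signaling begins. Whether these particular lines show a mismatch is unknown, so she should compare both readouts.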